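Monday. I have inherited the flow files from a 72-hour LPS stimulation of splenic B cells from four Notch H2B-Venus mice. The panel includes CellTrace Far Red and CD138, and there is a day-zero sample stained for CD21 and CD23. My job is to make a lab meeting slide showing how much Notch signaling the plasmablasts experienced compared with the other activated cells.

I should plot the Venus-low percentage across CD138 bins within one division peak, and label it as fluorescence only. I expect it to climb with CD138, so correcting for dilution will not give me Notch history.

The day-zero marginal zone histogram belongs beside it. Roughly half those cells are normally dim while rich in Hes1, and they seem more poised to become plasmablasts. My dim cells could therefore have well-signaled ancestors. This rests on correlations in one reporter line, so I will request Hes1 measurements on both sorted fractions before claiming weaker signaling.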